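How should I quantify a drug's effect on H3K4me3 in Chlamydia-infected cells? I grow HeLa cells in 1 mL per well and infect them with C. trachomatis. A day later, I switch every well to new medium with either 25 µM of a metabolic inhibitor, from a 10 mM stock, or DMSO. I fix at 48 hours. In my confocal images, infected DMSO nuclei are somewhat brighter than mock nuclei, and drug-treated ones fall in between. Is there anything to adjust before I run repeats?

Those bright nuclei develop late in infection, as host demethylase activity drops. New medium at 24 hours partly counteracts the hypermethylation, for reasons that remain unsettled. Your DMSO comparison is valid, but you have probably narrowed the gap your drug can close.

For the repeats, keep the old medium and include wells you never touch. Calculate the addition as well volume × final concentration / (stock concentration − final concentration), which gives you 2.5 µL. Mix that into about 100 µL drawn from the same well, put it back, and rock. Treat DMSO wells identically.

Run drug, DMSO, untouched, and medium-change-only groups, each infected and mock. First verify that untouched infected cells are hypermethylated. Their difference from the changed wells shows what feeding costs, and their agreement with DMSO wells shows whether your dosing is harmless. Then assess the drug.

With inclusions masked, report nuclear intensities and the percentage exceeding twice the matched mock mean. Measure inclusion fluorescence as well, since fewer bacteria also means less methylation.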